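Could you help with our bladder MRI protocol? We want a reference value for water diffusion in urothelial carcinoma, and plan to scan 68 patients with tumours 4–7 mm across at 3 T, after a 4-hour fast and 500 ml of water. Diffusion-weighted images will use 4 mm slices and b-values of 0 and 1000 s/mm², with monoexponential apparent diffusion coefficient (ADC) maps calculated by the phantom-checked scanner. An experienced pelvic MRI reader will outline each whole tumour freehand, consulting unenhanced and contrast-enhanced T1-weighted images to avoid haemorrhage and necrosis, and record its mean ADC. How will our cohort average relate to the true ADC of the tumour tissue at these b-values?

Each voxel's ADC is calculated from the combined signal of everything inside it. A 4–7 mm tumour spans only one or two 4 mm slices, so many of its voxels will also contain urine or bladder wall. Urine diffuses at roughly 3 × 10⁻³ mm²/s, against about 1 × 10⁻³ for carcinoma, and is bright at b = 0 but almost dark at b = 1000.

Your cohort average will therefore overestimate the tissue ADC. As a rough illustration, a voxel containing one-quarter urine would read 1.2–1.4 × 10⁻³ when the tumour's true value is 1.0. The smallest tumours will be worst affected. Careful outlining cannot remove urine within the slice thickness, the phantom check does not address it, and scanning 68 patients only makes the biased mean more precise.

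For a reference value, recruit tumours spanning at least three slices and sample their interiors, away from the margins and stalk. If these small lesions are your real interest, use thinner slices and central voxels, and expect some upward bias to remain.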